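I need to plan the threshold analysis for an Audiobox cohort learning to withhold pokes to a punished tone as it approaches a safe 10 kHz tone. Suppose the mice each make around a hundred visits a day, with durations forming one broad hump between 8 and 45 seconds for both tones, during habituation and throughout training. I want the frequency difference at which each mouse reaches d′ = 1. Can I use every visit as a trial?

What could make that a poor choice? The case I know about is a sharp peak of very brief, pokeless visits, lasting perhaps one to three seconds. Many such visits probably aren't drinking attempts, and counting them adds false alarms and raises the threshold compared with leaving brief visits out. With that distribution, I would set a common cutoff, compare each tone's brief share with baseline, and show both results.

My durations, however, start at eight seconds and form a single broad hump. That holds for both tones, before and after conditioning. Whether quick exits represent idle wandering or real avoidance makes no difference when there are none to classify. Any cutoff that removed data would just slice arbitrarily into ordinary visits.

So the standard calculation is right. For each mouse and frequency step, I'll count withholding on the punished tone as a hit and withholding on the safe tone as a false alarm. I'll subtract the z-transformed false-alarm rate from the z-transformed hit rate, interpolate to d′ = 1, and report one threshold per mouse using every visit.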